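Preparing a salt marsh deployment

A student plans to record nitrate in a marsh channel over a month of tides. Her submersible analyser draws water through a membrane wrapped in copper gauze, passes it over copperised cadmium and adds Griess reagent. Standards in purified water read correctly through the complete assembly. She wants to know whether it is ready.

The gauze puts copper upstream of the assay, which can depress readings by 20–90%. Unlike the column's coating, which cadmium protects, it leaches. Marsh thiols and chloride probably keep that copper as Cu(I), destroying the dye's diazonium precursor. Her standards lack these ingredients and so prove little.

She should use an entirely plastic inlet and renew its filter regularly. To assess the gauze, she should measure fresh channel water with and without it, across tidal salinities and with realistic standing times. A bias, 100 × (with/without − 1), more negative than replicate scatter allows rules it out.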